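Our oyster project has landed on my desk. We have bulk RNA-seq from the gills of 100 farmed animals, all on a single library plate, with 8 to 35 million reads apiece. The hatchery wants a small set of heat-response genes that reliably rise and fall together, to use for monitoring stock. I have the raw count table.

The obvious start is TMM, a glance at PCA, then a correlation matrix. But one factor per oyster can't fix genes whose counts aren't proportional to library size. Their remaining trends could fake my marker set or hide it, even on this single plate with clean components.

After scaling, I'll get every gene's Spearman correlation with log library size. Chance puts about 5% beyond ±2/√100, or ±0.2. If I see substantially more, I'll fit each gene against log library size and correlate what remains. First I'll check whether heat exposure tracks depth, since I'd erase that signal too.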